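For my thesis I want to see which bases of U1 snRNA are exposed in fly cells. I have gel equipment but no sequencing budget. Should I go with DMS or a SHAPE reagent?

Go with DMS. It is cheap, enters cells readily and reports directly on whether the pairing faces of A and C are exposed. U1 is abundant and only about 164 nucleotides long, so it suits primer extension gels well.

With S2 cells, start by trying 0.25, 0.5 and 1% DMS for about 3 to 5 minutes at 25 °C, and choose a dose that leaves most of the product full length. Quench with excess cold beta-mercaptoethanol, wash and extract with TRIzol. DMS is a volatile carcinogen, so use a fume hood and suitable gloves.

Extend an end-labeled primer on 5 to 10 µg of total RNA and run an 8% urea gel with a dideoxy ladder. Stops fall one nucleotide short of the modified base. A primer at the 3′ end covers most of U1 but hides its own binding site, and an internal one sharpens the 5′ region. Include untreated cells and a control with quench added before DMS. Also probe deproteinized RNA, since an unreactive base could be either paired or covered by protein.

Record any reproducible DMS-dependent U bands too, as they may mark pseudouridines, which U1 carries near its 5′ end. That link may not hold for every RNA, so check by CMCT mapping of pseudouridines on the same gel setup before interpreting them.

Choose a SHAPE reagent such as NAI if you need G and U, or backbone flexibility rather than base exposure. That could matter at the U-rich Sm site, although it lies close enough to the 3′ end to be awkward to read with either reagent.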